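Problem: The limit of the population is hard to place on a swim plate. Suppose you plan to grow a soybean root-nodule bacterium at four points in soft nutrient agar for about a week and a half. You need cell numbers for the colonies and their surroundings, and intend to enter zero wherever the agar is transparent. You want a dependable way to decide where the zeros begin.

Most people first try a darker background or a longer camera exposure. That sharpens the outline, but agar can look clear while holding millions of viable cells per millilitre. For Bradyrhizobium diazoefficiens USDA 110, grown four to a plate in 0.35% peptone, yeast extract and arabinose agar, expect about 10⁷ CFU/ml at 4 mm outside the edge and about 10⁸ in the enclosed centre. The outer cells probably swim there.

Remedy: Get figures for your own strain and medium by viable counting, beginning with drop plates.

1. Mark positions about 16, 8, 4 and 2 mm from the visible edge. Sample the farthest first, using a fresh tip at each. Then sample the centre and any gaps between colonies.
2. Take agar from an uninoculated plate for the blank. Add a known number of cells to another agar sample to test recovery.
3. Transfer 100 µl of each sample to 900 µl of sterile water. Give it 30 seconds of vortexing, 10 minutes of shaking and a final 30 seconds of vortexing. This tube is the 10⁻¹ dilution.
4. Continue in tenfold steps and spot three 20 µl drops per dilution. Begin with 10⁻² to 10⁻⁶ for transparent agar, and go to 10⁻⁸ for the colonies.
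5. Incubate until colonies are countable, which takes five days for USDA 110.
6. Calculate CFU/ml as average colonies per drop ÷ (0.02 ml × total dilution).
7. If a position is well above the blank, examine fluorescently tagged cells in undisturbed agar to tell cells living there from cells carried in during sampling.

If the farthest position is populated, sample farther out, and if few spiked cells come back, improve recovery before trusting a negative. Enter "below detection" only where the count matches the blank and recovery is good, and enter the measured density at populated positions.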